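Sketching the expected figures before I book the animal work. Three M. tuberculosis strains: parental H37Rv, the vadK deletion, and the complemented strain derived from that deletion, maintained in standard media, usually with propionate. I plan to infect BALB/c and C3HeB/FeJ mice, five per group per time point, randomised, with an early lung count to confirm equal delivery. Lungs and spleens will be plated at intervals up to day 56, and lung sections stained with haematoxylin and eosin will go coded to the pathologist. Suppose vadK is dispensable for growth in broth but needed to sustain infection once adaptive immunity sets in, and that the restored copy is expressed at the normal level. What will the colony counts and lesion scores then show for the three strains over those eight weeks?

Let's imagine that delivery was equal, the mutant faded and the complement rescued, yet we were wrong to credit vadK. What could those controls have missed? The best candidate is spontaneous loss of the virulence lipid PDIM, which happens in culture and attenuates the bacteria without impairing broth growth.

Working backwards, we ask when that loss could have occurred. If the deletion clone lacked PDIM from the start, its complemented descendant would inherit the defect and fail to rescue, so we would notice. To fool us, PDIM-negative cells would have to take over the deletion stock after the complement was made, or the complement would have to come from a PDIM-positive cell in a mixed stock. Both are possible, but propionate favours PDIM retention, because making the lipid consumes potentially toxic propionyl-CoA. With that medium and this lineage, a takeover confined to the mutant is unlikely. Low-passage stocks reduce the chance further, and a lipid check on the inocula would settle it.

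So we draw three lung curves starting together and climbing similarly for roughly two to three weeks. From about weeks three to four, parent and complement level off in BALB/c mice, at roughly a million colonies after a low-dose aerosol, and tend to reach higher burdens in C3HeB/FeJ mice. The mutant falls away in both, with the widest gap at day 56. Spleens are seeded later, and mutant counts should end lower there too.

Lesion scores should be low and similar early, then rise together for parent and complement, while the mutant leaves fewer, smaller lesions. The contrast should be greatest in C3HeB/FeJ mice, where the two virulent strains may produce necrotic lesions by week eight, although this varies between animals.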